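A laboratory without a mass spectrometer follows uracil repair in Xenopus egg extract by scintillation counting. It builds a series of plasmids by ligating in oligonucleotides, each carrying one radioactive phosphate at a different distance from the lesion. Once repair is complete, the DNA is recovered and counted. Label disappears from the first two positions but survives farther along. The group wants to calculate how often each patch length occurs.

Number the lesion as position 1. A nucleotide's 5′ phosphate is lost when that nucleotide is replaced. Let R(k) be the fraction of label retained at position k, normalized for recovery and to a lesion-free control. The fraction of patches reaching k is 1 − R(k), so the fraction ending there is R(k + 1) − R(k).

However, R describes the substrate as well as the enzymes. Every plasmid in this series was ligated and therefore started relaxed. In egg extract, that can nearly eliminate patches beyond two nucleotides, although they may predominate on supercoiled DNA. No calculation recovers patches that were never made.

R must therefore be measured twice. Split each preparation, incubating half with gyrase and ATP for about three hours at 37°C and half without enzyme. Phenol-extract, precipitate and confirm supercoiling on a chloroquine gel. Repair both in parallel and calculate separate distributions. This also tests the effect, for which evidence remains limited. Add upstream labels and a lower-GC downstream sequence before generalizing, and report topology, sequence and extract concentration.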